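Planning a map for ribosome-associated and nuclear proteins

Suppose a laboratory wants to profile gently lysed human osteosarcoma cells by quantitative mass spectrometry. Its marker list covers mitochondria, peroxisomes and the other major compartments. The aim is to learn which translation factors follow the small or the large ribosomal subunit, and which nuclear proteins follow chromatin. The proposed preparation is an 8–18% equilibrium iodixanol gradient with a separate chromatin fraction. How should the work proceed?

A fractionation method should be chosen for the pairs of compartments that the question depends on. Here these are the two ribosomal subunits, and chromatin against the rest of the nucleus. The proposed gradient workflow suits both.

The choice would change if the aim were to tell peroxisomes from mitochondria. In these cells, finely stepped differential centrifugation separates that pair better than the light gradient does, although the gradient still distinguishes them. Results for that pair differ between laboratories, with pelleting followed by denser iodixanol working well in mouse liver, so anyone relying on it should check their own markers. In the present map, however, those organelles are only reference classes. Differential centrifugation poorly resolves both pairs of interest, while the gradient workflow gives higher overall resolution. This justifies a fractionation that takes about three times as long.

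The work proceeds in the usual way.

1. Lyse the cells gently in isotonic, detergent-free sucrose, reserving material for the chromatin preparation.
2. Run the gradient to equilibrium and collect fractions along its length. Prepare the chromatin fraction separately.
3. In a pilot, blot every fraction for markers of each ribosomal subunit, chromatin and the remaining nucleus. Include mitochondrial, peroxisomal, endoplasmic reticulum, lysosomal and endosomal markers to check the rest of the map.
4. Quantify each replicate, including its chromatin fraction, in one isobaric multiplex. Express each protein's signal in a fraction as a share of its total.
5. Score the required pairs on complete profiles by dividing the mean distance between marker sets by the mean distance within each. A ratio close to one signals poor separation.
6. Examine later principal components before treating two classes as overlapping, then assign proteins against the resolved markers.

The laboratory should keep its gradient and chromatin preparation and begin the pilot.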